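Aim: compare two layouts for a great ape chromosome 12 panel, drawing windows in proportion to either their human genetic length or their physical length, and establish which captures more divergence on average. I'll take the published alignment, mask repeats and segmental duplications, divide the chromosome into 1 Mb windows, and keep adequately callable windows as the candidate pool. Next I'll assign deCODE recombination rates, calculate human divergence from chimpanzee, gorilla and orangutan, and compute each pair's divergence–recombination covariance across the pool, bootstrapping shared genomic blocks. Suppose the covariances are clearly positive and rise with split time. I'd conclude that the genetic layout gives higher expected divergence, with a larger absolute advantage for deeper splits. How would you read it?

The first thing to check is whether covariance measures the difference between your layouts. With equal 1 Mb windows, drawing by physical length gives an expected divergence equal to the pool's simple mean. Drawing by genetic length weights each window by its recombination rate. The second expectation minus the first is exactly the covariance of divergence and recombination divided by the mean recombination rate. Because all three comparisons share a pool and a human map, that denominator is the same, so a larger covariance means a larger absolute advantage.

One might object that the association could reflect ancestral diversity shaped by linked selection, biased gene conversion or regional mutation rates. Recombination landscapes also differ among apes. Both points would matter for a causal claim, but the human map here simply supplies sampling weights, and the identity holds whatever produces the association.

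Scale is another possible concern. Deeper splits have accumulated more substitutions, so covariance could rise even while the proportional gain stays flat or falls. That would undermine a claim of stronger coupling or greater relative enrichment. You claim an absolute advantage, for which unstandardized covariance is the right quantity.

Masking and callability filters could make the pool unrepresentative of the whole chromosome, but both layouts draw from that pool, so it is the relevant population. Neighboring windows are correlated and the species pairs share the human lineage, but resampling the same genomic blocks across pairs carries those dependencies into the uncertainty.

I would read it as you do and go ahead as planned. Given the results you describe, the genetic layout has higher expected divergence across these candidate windows, with a larger absolute advantage for deeper splits. I am confident that the risk of misreading is low, because the conclusion follows directly from the sampling arithmetic.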